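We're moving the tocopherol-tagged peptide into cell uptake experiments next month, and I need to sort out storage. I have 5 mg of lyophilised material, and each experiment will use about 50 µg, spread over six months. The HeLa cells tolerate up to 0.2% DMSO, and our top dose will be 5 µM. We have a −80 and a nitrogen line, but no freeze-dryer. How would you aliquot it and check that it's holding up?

I'd make a 5 mM stock in anhydrous DMSO and keep single-use aliquots at −80 °C. Your top dose then contains 0.1% DMSO. If it won't dissolve, 2.5 mM just meets your limit.

- Warm the vial to room temperature before opening, and dissolve about half, keeping the rest dry and frozen in reserve. For a 3 kDa conjugate, 2.5 mg needs about 167 µL, before correcting for peptide content.
- Dispense 50 to 60 µg portions (3 to 4 µL in that example) into low-binding tubes. Flush gently with nitrogen and store dark with desiccant, because tocopherol oxidises.
- Dilute into warm medium just before use, mix promptly and discard leftovers. Keep serum constant, since lipoproteins and albumin bind the tag and alter uptake.
- Run LC-MS now and at one, three and six months, using a C4 or C8 column with a strong organic finish. Watch for new peaks, gains of 16 Da or a shrinking main peak, and make fresh stock if purity drops by about 5%.

If the peptide contains free cysteine or methionine, dry aliquots are safer, because DMSO can oxidise them. Dispense from a volatile solvent that dissolves it, such as methanol, dry under nitrogen, and redissolve in DMSO on the day.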